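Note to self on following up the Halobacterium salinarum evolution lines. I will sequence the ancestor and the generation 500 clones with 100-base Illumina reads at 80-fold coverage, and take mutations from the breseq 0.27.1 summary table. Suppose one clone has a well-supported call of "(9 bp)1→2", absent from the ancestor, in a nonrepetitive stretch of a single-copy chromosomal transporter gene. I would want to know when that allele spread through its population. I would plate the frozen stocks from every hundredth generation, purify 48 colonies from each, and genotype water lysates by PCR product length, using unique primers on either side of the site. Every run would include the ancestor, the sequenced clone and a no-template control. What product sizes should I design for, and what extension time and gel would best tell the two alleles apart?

Read literally, the call means that nine bases present once in the ancestor now occur twice in tandem, so the product grows by nine. At 80-fold coverage in unique sequence, with the ancestor negative, I have little worry about sequencing error or the location. Halobacterium carries many chromosome copies, but colony purification should resolve most mixtures, and its cells lyse readily in water.

Does the summary describe the whole allele, though? This organism has many active insertion sequences, which are a major source of its mutations, and several duplicate about eight to eleven bases of their target on arrival. Such an event would also leave two copies of my nine bases, with roughly 500 to 2,000 bases between them. A 100-base read could never cross that, and reads from the element could map to several places. Normally breseq reports these as mobile element insertions or unassigned junctions, depending partly on the reference annotation. Reads running through both copies into unique sequence on each side would establish a simple duplication, but so far I have only a table entry.

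The call may well be literal, yet being wrong would be costly. With a ten-second extension, an insertion allele could fail to amplify while the ancestral one worked perfectly. Carriers would look like failed reactions, or like ancestors if any ancestral template were present, and I would date the spread too late or miss it. The clone control would warn me, but a longer extension costs only minutes.

I will design an ancestral product of about 120 bases and allow three minutes of extension, enough for either 129 bases or roughly 0.6 to 2.1 kilobases. Before plating the populations, I will amplify just the ancestor and clone, run them on 1.5% agarose, and Sanger sequence the clone's product. That should settle the size beyond reasonable doubt. A large insertion keeps the screen on that gel, while a confirmed 129-base product goes on 10% polyacrylamide.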